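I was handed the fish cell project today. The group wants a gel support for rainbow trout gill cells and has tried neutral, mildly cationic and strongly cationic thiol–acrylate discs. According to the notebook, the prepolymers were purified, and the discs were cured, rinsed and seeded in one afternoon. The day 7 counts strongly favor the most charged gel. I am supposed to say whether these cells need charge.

A quick yes could mistake a cleaning problem for a biological requirement. Rinsed gels may retain residues that hinder attachment, and strong charge can hide that. I don't know whether trout cells respond this way, so I'll check.

I'll dialyze cured discs of every formulation for several days with daily water changes, disinfect for an hour in 70% ethanol, then wash and equilibrate them. I'll seed them alongside rinse-only and ethanol-only discs. If neutral counts climb until the cationic-to-neutral ratio nears one, I'll report that charge isn't required.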